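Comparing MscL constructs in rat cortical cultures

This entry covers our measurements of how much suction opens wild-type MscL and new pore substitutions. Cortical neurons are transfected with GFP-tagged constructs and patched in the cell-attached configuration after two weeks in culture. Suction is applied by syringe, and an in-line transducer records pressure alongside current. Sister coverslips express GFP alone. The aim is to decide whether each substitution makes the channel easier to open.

Stimulate each patch repeatedly and compare constructs on their full responses. Early ramps often evoke partial responses whose thresholds barely differ between variants, probably because the cytoskeleton resists stretch. Scoring those can nearly double a sensitive variant's threshold.

1. Use matched 6–10 MΩ pipettes, because tip size affects the tension that suction produces.
2. Fix the ramp rate, rest interval and maximum cycle count in pilots, so that constructs are treated alike.
3. Ramp to about 150 mmHg, continuing through flickers, then release and allow recovery. Repeat to obtain several full responses. Try about ten cycles, as no optimum is known.
4. Classify sweeps blind to construct and pressure to avoid bias. Partial responses are bursts of small events. Full responses are larger, less noisy and close sharply on release. Reject sweeps that do not return to baseline, since they may reflect leak.
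5. Read the measured pressure at the first evoked current or clear slope change.
6. Average each class separately within each patch, because pooling dilutes differences. Compare full thresholds with cells as replicates.
7. Report partial thresholds, cycles to conversion and the fraction of patches that never convert. Never replace a missing full threshold with a partial one.
8. Stimulate GFP-only cells identically to exclude background currents, and plot threshold against cycle to check that full responses stabilize.
9. Record excised patches, which have less cytoskeletal support and should match the full thresholds.
10. For comparison with published values, estimate tension as τ = γ + rP/2. Use adhesion γ = 1.6–3.7 mN/m, tip radius r and suction P, with 1 mmHg = 133 Pa.

The evidence is narrow, and the pressure ceiling may compress partial thresholds, so keep these checks. Repetition may not suit inactivating or tether-gated channels, and early responses may better describe undisturbed cells.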